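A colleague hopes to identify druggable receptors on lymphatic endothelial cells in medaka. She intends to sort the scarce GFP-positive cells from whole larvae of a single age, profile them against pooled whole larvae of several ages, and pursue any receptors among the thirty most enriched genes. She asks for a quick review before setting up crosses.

Thirty is a risky cutoff. In one zebrafish line, this design ranks pancreatic enzymes first despite GFP-versus-PE gating, with some true markers around 100 or lower. If pancreatic cells co-sort in medaka, or if younger reference fish exaggerate carry-over, her list would be distorted too. She should measure elastase by qPCR in the sort, same-age larvae and the pool before considering dissection. Approve the plan with an age-matched reference, tissue annotation of hits, a search through at least 150 genes, and in situ confirmation that each receptor is expressed in lymphatic vessels.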